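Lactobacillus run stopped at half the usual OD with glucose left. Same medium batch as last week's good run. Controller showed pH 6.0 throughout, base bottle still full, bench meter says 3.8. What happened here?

Most likely the controller was getting a false, fixed reading of 6.0, so it never called for base. Lactic acid then took the culture to 3.8, which stops growth with glucose left. A failed pump or blocked line alone would have shown up as a falling pH on the display.

Check the bench meter in pH 4 buffer, then put the reactor probe in pH 4 and 7 buffers using the same cable, before recalibrating. These are the causes to consider, likeliest first.

1. The probe is cracked or internally shorted, often after autoclaving. It will read nearly the same in both buffers, while a spare on the same cable reads correctly. Replace it.

2. The connector is wet or the cable is damaged. A spare probe will also stick until you change the cable. Dry the contacts or replace the lead, and cap the probe connector for autoclaving.

3. The channel was left in hold or has a bad calibration. Suspect this if changing both probe and cable does nothing. Release the hold and recalibrate, looking for a slope of about 95 to 102%. If it still sticks, use another input or have the amplifier checked.

4. The probe wasn't in contact with the broth. If it reads both buffers properly, check that the storage cap was off and that the bulb and junction are submerged at working volume.

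Restart with a fresh inoculum if the run needs to be comparable, and keep the same medium batch. Prime the base line and, before inoculating, add a little sterile acid to confirm that the reading falls and the pump responds. A single offline comparison can miss this fault because fresh medium is already near pH 6. Check again offline two to three hours into growth. If OD is climbing with no base used, dose by hand from bench readings until control is restored.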